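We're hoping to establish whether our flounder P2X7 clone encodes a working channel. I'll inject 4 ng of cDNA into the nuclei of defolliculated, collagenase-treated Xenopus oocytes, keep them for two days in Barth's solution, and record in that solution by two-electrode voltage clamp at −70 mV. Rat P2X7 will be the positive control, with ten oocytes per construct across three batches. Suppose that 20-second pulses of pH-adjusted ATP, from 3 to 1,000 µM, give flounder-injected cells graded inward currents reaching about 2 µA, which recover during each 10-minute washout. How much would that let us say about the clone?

I first want to know whether an oocyte without the clone could give this response. The rat construct shows that injection and recording work, but it cannot reveal a background shared by both groups. Native purinergic responses in Xenopus oocytes arise largely from the surrounding follicle cells, though, and these have been removed. Any remnants would have to give graded, recovering currents of microamperes across three batches, whereas well-defolliculated oocytes usually give little or nothing. That seems very unlikely to me.

Next I ask what differs between the ATP solution and the wash, apart from the agonist. The pH is adjusted, so acidification is dealt with. ATP also binds calcium and magnesium, and removing those ions can open endogenous oocyte conductances. But Barth's solution contains roughly 1.5 mM divalent cations in total, so even 1 mM ATP leaves roughly half a millimolar or more free, and the lower doses hardly change them. I would not expect that to produce anything near 2 µA in 20 seconds.

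I also wonder whether all the current passes through the receptor. Calcium entering the cell can activate the oocyte's own chloride channels, which add inward current at −70 mV. That could appreciably enlarge the response, and perhaps by different amounts for the rat and flounder proteins, but it would still depend on the expressed receptor opening first.

So I would conclude that the clone encodes a functional ATP-gated channel that reaches the oocyte surface and responds reversibly and in a concentration-dependent way. I would include a few water-injected oocytes to document the background, expecting them to be essentially silent. I would describe any EC50 as an apparent value for total ATP in Barth's solution, and would not treat the amplitude relative to rat as a measure of intrinsic conductance.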